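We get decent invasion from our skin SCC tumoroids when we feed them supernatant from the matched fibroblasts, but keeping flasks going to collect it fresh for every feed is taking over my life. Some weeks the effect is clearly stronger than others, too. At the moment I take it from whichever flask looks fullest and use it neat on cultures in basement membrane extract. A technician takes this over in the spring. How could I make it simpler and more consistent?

Make one large batch of conditioned medium per fibroblast donor and freeze it in single-feed aliquots. Most of the activity usually survives one thaw, and pooling removes the differences in cell density and medium age that probably explain your stronger weeks.

- Seed several T175s at a fixed density and similar early passage. At about 80% confluence, rinse and add 20 to 25 mL of your tumoroid base medium per flask.
- Collect after 48 hours, refeed and collect once more if the cells look healthy. Record the final cell count.
- Spin at 300 g for five minutes, then 2,000 g for ten. Pool, pass through a 0.22 µm PES filter and store at -80°C for up to about three months.
- Thaw overnight in the fridge and mix 1:1 with fresh medium to replenish nutrients, keeping supplements at their usual final concentrations.

Before switching, compare fresh with frozen, both neat and at 50%, alongside medium incubated without cells. If dilution weakens the effect, use 75%, or concentrate with a 3 kDa spin filter. If freezing is the problem, fibroblasts in a transwell insert avoid collection altogether, though they add two-way signalling.

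For the handover, bank early-passage fibroblasts, reserve one lot each of serum and matrix, and have the technician make a batch with you. Keep some old aliquots to test each new batch against.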